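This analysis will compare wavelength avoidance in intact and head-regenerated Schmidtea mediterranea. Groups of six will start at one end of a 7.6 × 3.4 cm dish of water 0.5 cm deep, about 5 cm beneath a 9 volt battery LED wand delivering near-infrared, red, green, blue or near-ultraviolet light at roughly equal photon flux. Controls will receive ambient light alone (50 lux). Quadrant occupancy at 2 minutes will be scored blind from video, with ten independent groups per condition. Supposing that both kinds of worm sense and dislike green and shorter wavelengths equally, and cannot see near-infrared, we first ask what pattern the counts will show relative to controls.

Planarians glide at roughly a millimetre or two per second, so two minutes is enough to leave the lit end and cross most of the dish. Occupancy therefore records where they choose to go, with the ambient controls showing how far they spread unprompted.

Since those controls lack the wand, its warmth could in principle add to avoidance. However, a small LED emits some tens of milliwatts, and the dish holds about 13 mL of water. Absorbing a full 50 mW for two minutes would warm it by roughly 0.1 °C, and clear, shallow water absorbs very little visible light. The housing is also separated from the worms by 5 cm of air. Heating is too slight to drive the response, and the near-infrared groups share the running device in any case.

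We therefore expect green, blue and near-ultraviolet light to leave far fewer worms in the starting quadrant than in controls, with most reaching the far half of the dish. The shift should be similar for all three wavelengths. Near-infrared counts should resemble controls, while our assumptions make no prediction for red. Each group of six will count as one replicate, giving ten per condition. Intact and head-regenerated worms should show the same pattern within sampling error, so the analysis should find a clear effect of wavelength and no appreciable interaction with regeneration.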